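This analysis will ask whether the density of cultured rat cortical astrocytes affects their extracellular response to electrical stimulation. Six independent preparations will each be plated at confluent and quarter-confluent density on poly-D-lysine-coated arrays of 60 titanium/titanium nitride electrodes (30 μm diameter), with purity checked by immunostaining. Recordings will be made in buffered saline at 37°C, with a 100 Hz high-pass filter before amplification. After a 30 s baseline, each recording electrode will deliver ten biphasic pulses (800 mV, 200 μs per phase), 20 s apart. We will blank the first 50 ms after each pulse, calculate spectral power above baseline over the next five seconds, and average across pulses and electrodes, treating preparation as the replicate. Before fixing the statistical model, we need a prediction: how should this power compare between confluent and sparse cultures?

Let's start with what one electrode can see. Astrocytes don't fire conventional action potentials, and their slow potential changes will mostly be removed by our 100 Hz filter. What remains could be rapid current fluctuations in membrane lying directly over the electrode, converted to voltage by the resistance of the narrow gap beneath the cell. Our pulse acts most strongly on that same membrane, where it could open channels or briefly create pores. The response should therefore depend heavily on whether the electrode is covered.

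Could the hardware give us seconds of power by itself? Recording from the stimulating electrode does invite polarisation and amplifier saturation. However, a smooth discharge has little content above 100 Hz, and the filter's time constant is roughly 1.6 ms, so ordinary ringing should be gone well within our blanking period. To dominate, an artefact would need prolonged saturation or sustained noise, such as bubbling. That seems unlikely with brief biphasic pulses of this size on high-capacitance titanium nitride. An artefact common to both densities would also mainly dilute their relative difference. Stimulating a coated, cell-free array and inspecting the raw traces would check this cheaply.

We should also ask whether the densities will still differ on recording day, since astrocytes spread and divide. Sparse cultures would have to approach full electrode coverage to erase the contrast. That could happen over a long culture period, so we should record promptly and photograph the arrays.

We should predict greater mean power above baseline in confluent cultures, mainly because more electrodes are covered. Sparse arrays should give a patchier mixture of responsive and nearly silent electrodes, and the ratio need not be fourfold. We can model density as a fixed effect paired within preparation, allowing unequal variances. A difference would not by itself show that individual cells respond more strongly or act cooperatively.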